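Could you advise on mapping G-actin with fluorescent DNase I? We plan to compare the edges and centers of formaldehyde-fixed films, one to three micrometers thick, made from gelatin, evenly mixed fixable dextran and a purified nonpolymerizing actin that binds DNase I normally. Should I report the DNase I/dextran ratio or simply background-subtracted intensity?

You are equating a whole signal with one component, so I first asked what else could contribute. Calipers on a small mouse cheek tumor, for instance, read high because they also enclose muscle. Such inflation needs a second source of signal. In growth cones, DNase I finds filament pointed ends and mitochondria as well as monomers, which probably makes the center look richer in G-actin than it is.

Your films offer neither source. They contain no organelles, and their actin cannot form filaments. They do vary in thickness, which would distort intensity alone, so use the ordinary ratio. Subtract background in both channels, mask pixels with negligible dextran, divide DNase I by dextran, and compare edge with center directly.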